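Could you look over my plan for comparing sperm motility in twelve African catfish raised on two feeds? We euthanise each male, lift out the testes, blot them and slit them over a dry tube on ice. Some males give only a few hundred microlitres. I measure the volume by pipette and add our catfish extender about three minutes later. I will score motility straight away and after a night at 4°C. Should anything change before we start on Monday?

Your order of work is sound. A short wait before dilution becomes costly when milt is squeezed out through a pore that also releases urine, as happens in Senegalese sole. Urine appears to start the sperm swimming early, so that milt is best drawn into a syringe already holding extender. Yours comes directly from excised testes and never meets urine. The sperm stay inactive in their own fluid while you measure, so proceed as planned.

1. Keep the blade and tube dry, and blot away blood before cutting. Stray water would activate the sperm.
2. Collect over ice, measure the volume and add extender at your usual ratio. Measuring first gives every male the same dilution.
3. Keep handling times similar, and alternate fish from the two feeds so that processing order favours neither.
4. Activate a small portion in your usual freshwater medium and score it at a fixed time, in triplicate.
5. Repeat the readings after storage, and compare the feeds with each male counted as one replicate.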